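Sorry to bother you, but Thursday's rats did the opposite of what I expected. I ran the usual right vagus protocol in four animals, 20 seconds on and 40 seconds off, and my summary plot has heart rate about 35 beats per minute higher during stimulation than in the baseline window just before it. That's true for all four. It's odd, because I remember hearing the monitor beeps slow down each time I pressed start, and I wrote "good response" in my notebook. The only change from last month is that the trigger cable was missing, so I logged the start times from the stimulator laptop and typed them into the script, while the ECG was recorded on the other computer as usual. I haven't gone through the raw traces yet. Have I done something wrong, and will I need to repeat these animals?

You probably won't need to repeat them. My best bet is that the two computers' clocks disagree, so the script is looking at the wrong stretches of ECG. With your 60 second cycle, start times that land about 20 seconds late put the real slowing in the baseline window and the recovery in the stimulation window. That would flip the result in all four rats, and the slowing beeps suggest the stimulation worked.

To check, plot one animal's raw ECG and beat-by-beat heart rate for the whole session, with your typed start times marked. Look for 20 second blocks of stimulus artifact and slower beats. If they sit beside your marks, it's a timing problem. Also compare the two clocks today, before anyone restarts or resets them.

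The best fix is to take the start times from the artifacts, which are clearest in the unfiltered signal. If there are none, apply the measured clock difference and note the correction. Check the first and last train in each animal, since being off by a whole minute would look deceptively well aligned. Avoid sliding the windows to get the biggest drop, because that builds the answer into the analysis. If the clocks agree, check the typed times and the recording start time the script uses.

If the marks do line up with the artifacts, the beat detector may be counting stimulus pulses as heartbeats. Overlay the detected peaks on the ECG and count a few seconds by hand, then blank the artifacts or adjust the threshold and rerun. I'd only consider a real increase if that hand count confirms it, and would repeat animals only if the timing or beats can't be recovered.

Logging the times by hand was a sensible workaround, and your notebook entry is useful evidence. If the cable is missing again, tap an ECG lead at a time noted on the stimulator laptop to give both records a shared marker.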